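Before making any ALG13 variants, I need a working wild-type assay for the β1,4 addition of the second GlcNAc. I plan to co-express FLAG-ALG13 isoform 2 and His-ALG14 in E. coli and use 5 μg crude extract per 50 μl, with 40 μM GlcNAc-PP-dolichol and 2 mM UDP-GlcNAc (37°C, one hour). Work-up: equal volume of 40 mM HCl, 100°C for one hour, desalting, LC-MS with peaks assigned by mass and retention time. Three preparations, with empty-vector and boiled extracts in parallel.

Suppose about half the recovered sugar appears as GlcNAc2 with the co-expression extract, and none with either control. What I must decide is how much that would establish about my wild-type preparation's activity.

Mild acid cleaves the sugar-pyrophosphate bond while largely sparing the bond between sugars, so unused acceptor appears as GlcNAc and product as GlcNAc2. The boiled control excludes nonenzymatic formation, and the empty-vector control shows that product depends on the expressed proteins.

Mass alone doesn't give the linkage, so could this be an isomer made by a bacterial enzyme? That enzyme would also be in the empty-vector extract, which gets the same substrates and makes none. Retention time adds support, and β1,4 transfer to this acceptor is the known reaction of ALG13/ALG14, so separate linkage analysis is unnecessary here.

Each reaction contains 2 nmol of acceptor. Assuming similar recovery and MS response for both sugars, half conversion is roughly 1 nmol of product from 5 μg of extract in an hour, an endpoint yield rather than an initial rate.

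Seen across three preparations, this would establish that my wild-type ALG13/ALG14 is active in adding the second GlcNAc, giving me a working assay and a positive control for the variants.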